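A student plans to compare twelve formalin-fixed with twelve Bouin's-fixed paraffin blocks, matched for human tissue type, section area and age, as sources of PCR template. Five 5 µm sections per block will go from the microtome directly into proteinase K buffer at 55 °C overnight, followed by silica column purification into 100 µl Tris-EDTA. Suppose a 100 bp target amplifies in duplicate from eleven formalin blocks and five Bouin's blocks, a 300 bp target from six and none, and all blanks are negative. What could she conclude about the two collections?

A positive PCR requires enough template that is intact and copyable across the whole target, together with a working polymerase. Failure can therefore reflect damaged DNA, poor recovery or inhibition. Negative blanks make reagent contamination an unlikely source of the positives.

Skipping dewaxing could reduce recovery, since paraffin may only soften at 55 °C and can shield tissue or clog a column. However, 5 µm sections are thin, digestion runs overnight, and silica purification removes most carryover. Both collections also bring similar amounts of wax. To create the difference, wax would have to interfere much more with the Bouin's blocks, and there is little reason to expect that. Success in eleven of twelve formalin blocks shows that the extraction works adequately.

Residual picric acid is specific to Bouin's blocks and might inhibit PCR. Tissue processing and the alcohol-based column washes should remove most of it, though, making it an unlikely main cause. Spiking a control template into the negative eluates would check this cheaply.

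If the collections were equally good sources, they should show similar success rates at each length. Instead, both decline with length, and the Bouin's blocks do worse at both. That fits the chemistry: both fixatives contain cross-linking formaldehyde, but the picric and acetic acids in Bouin's also promote depurination and strand breakage, leaving fewer intact long templates.

She could conclude that, with this extraction, the formalin collection is the better source of amplifiable DNA, with 92% versus 42% success at 100 bp and 50% versus none at 300 bp. Greater acid damage in the Bouin's blocks is the likeliest explanation, although the experiment does not separate fixative from other differences in handling history. Formalin blocks should be preferred, with targets near 100 bp, while some Bouin's blocks remain usable for short targets after individual screening.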